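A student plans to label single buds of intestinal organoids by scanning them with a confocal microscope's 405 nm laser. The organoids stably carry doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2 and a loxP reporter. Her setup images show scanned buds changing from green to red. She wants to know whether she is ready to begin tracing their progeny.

PhoCl can change colour without delivering any active Cre to the nucleus.

**1. Do her images show that labelling works?**

They show only that light reached PhoCl. Cre caged at both ends can photoconvert yet fail to recombine under stable, inducible expression. Needing two cuts per molecule is one plausible reason, and an N-terminally shortened Cre is another. The evidence is limited, so she must check reporter switching.

**2. Which construct gives her a better chance?**

She should build Cre-PhoCl-ERT2-linker-ERT2, with full-length Cre, nothing on its N-terminus, and a glycine-serine linker of about seven residues. One cut then sheds both anchors, while the pair holds uncut Cre back better than a lone ERT2 does.

**3. How should she keep unscanned buds unlabelled?**

She should keep expression low and brief, because extra protein adds dark recombination. She can titrate a 24-hour doxycycline pulse from around 50 nM, wash it out and scan promptly. Comparing scanned and unscanned organoids after five to six days will reveal both labelling and leak.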